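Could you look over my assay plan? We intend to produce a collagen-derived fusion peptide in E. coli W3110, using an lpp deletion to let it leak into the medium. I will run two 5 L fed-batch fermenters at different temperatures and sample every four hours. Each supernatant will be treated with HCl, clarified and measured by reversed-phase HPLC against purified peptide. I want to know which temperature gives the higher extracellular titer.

Check the HPLC against a gel before letting it choose your temperature. In stirred-tank BL21(DE3) cultures with strong Lpp knockdown, this kind of assay often misses nearly all extracellular CASPON-SST, a fusion peptide. Your host and product differ, but your weakened outer membrane makes the comparison necessary. Spiking in standard cannot establish recovery of peptide made by cells.

Split early, middle and late supernatants from both fermenters. Send one portion through your assay and leave the other unacidified and unfiltered. Heat the untreated portion in SDS sample buffer and run several dilutions on a 10–20% Tricine gel beside a purified peptide series. Include same-age, uninduced deletion-strain supernatant, and confirm your band's identity if that control has a strong band in the same position.

Stain with Coomassie and measure the intact band within the standards' linear range. Micrograms in the band divided by microliters of original supernatant loaded gives g/L.

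If the methods agree throughout both runs, use HPLC for these conditions. If HPLC reads low, choose the temperature from the gel estimates while you revise the assay.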